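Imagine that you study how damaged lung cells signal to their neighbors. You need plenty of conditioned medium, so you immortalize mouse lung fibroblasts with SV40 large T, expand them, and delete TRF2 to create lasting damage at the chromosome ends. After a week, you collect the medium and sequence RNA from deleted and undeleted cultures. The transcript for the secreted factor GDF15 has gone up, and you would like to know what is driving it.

Your first suspect should be p53. You may have learned that large T inactivates it, and so be ready to search elsewhere. But think about what immortalization requires. Large T has to hold down enough p53 protein for cells to divide in ordinary culture. The gene is still there. Now expose dozens of chromosome ends for a week, and enough p53 probably becomes active to drive transcription. Such fibroblasts can induce p53 targets and cease dividing.

So how do you proceed? First, find out whether Trp53 is intact, and consider how strong and prolonged the damage is. With an intact gene and continuous uncapping, write down your prediction: Cdkn1a and the p53 target set will be clearly higher, and Mdm2 will rise by a less certain amount.

Second, check your material. TRF2 and its partner RAP1 should both decline. Set up a colony assay, because any cells that escaped deletion can outgrow the rest and dilute the response. Then use quantitative PCR against undeleted cells to learn how large the changes are.

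Third, and most importantly, ask the whole dataset. Order the genes from most increased to most decreased, and test the Hallmark p53 set and a senescence set. Do Cdkn1a and Mdm2 climb along with Gdf15? You want agreement, because a single target can have other regulators. Do this also before blaming large T for a secreted factor that failed to appear, and confirm that absence in primary cells if you can. When you assay the medium, account for cell enlargement too.

Keep the limits in mind. The evidence is narrow, large T may still blunt the response, and you would have to remove p53 to prove that it drives Gdf15. Do not carry this prediction over to mild or brief damage, p53-null lines, human cells or other viral oncoproteins.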